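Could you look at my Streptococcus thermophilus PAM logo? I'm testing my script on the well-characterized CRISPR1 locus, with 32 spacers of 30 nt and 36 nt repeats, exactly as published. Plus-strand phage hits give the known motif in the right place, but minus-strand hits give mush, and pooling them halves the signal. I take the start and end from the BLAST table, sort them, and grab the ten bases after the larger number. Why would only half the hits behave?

Sorting the coordinates discards the strand. On minus-strand hits, the bases after the larger coordinate lie at the end opposite the PAM, so you are collecting unrelated sequence.

Check the orientation first. If sstart is less than send, take send+1 through send+10. Otherwise, take send-10 through send-1 and reverse complement it. BLAST coordinates are 1-based and inclusive, so the Python slices are seq[send:send+10] and seq[send-11:send-1], respectively.

Keep only alignments that reach base 30 of the spacer, since clipped ends shift the motif, and skip flanks that run off a contig. The two strands should then give matching logos, and pooling will restore the full signal.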